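Seeing fly salivary gland nuclei start copying their DNA late and raggedly after a 37 °C pulse, you might conclude that the heat-activated trigger gene needed more heat. Yet 35 °C synchronises them better, probably because the hotter pulse blocks transcription and cells recover unevenly. A stimulus can obstruct the very response it starts.

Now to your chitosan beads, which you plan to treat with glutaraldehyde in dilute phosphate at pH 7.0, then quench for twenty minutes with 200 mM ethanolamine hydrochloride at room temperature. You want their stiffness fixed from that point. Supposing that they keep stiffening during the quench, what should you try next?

You would be starting from a strong treatment with no milder one for comparison, so you couldn't tell too little from too much. Where the flies get a transcription block with their heat, your beads get salt with their amine. Doubling the dose might prolong the stiffening.

Try going down. With lysine hydrochloride and 15 mM glutaraldehyde, colour forms fastest near 50 mM and slower at 200 than at 20 mM, apparently because of salt. For ethanolamine this is only a suspicion. Test 20, 50, 100 and 200 mM at constant pH, alongside 50 mM with 150 mM NaCl, which should lose speed if salt matters. Assay residual aldehyde through the twenty minutes, separately from the next day's total, and take the dose that removes it soonest.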